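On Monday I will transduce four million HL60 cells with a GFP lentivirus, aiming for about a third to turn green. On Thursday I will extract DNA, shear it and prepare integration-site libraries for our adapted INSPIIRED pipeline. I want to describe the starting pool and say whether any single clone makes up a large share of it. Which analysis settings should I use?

I should keep the defaults, with the 95% BLAT identity cutoff and corrected shear-length counts.

I do know when those settings mislead. In transduced HL60 cells, the cutoff can nearly remove an occasional real site, and if that site belongs to a dominant clone, the sample looks falsely diverse. Shear lengths can also understate a clone that fills half to three quarters of the sample. For a culture that had grown for months, I would compare cutoffs, pipelines and counting methods before saying that nothing dominates.

My DNA, however, will be collected three days after transduction. More than a million cells should be marked independently, and each will have had time for only a few divisions. No clone can reach even 1% of that pool. Whatever makes a site's reads score poorly, losing one here would remove only a handful of cells, and there is no large clone to undercount. Looser filtering would just bring extra noise and run time.

I will run the usual analysis and report the starting pool as polyclonal.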